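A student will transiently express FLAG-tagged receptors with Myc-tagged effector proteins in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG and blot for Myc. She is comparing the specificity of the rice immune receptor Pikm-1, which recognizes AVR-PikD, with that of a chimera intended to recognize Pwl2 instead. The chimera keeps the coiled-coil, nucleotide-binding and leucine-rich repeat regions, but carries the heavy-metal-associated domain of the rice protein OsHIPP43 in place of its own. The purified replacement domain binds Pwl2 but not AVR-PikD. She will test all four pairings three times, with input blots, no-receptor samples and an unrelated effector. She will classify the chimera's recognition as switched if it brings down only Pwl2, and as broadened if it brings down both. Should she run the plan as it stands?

Let's start with the effector in the leaf. If it fails to accumulate, the input blot shows that. If it sticks to the beads, the no-receptor sample catches it, and a generally sticky chimera should bring down the unrelated effector too. So three repeats should give her a reasonable account of what associates with each receptor.

But where on the chimera would the effector be sitting? Pwl2 presumably occupies the new domain. That domain doesn't bind AVR-PikD in isolation, yet the rest of Pikm-1 is still there, and AVR-PikD could contact those regions or be bridged by a plant protein. Such an association could pass all her controls without activating anything. She would then call the receptor broadened when its recognition had actually switched.

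And what happens after binding? To count as recognition, it has to become an immune signal, which Pikm-1 produces with its helper, Pikm-2. Swapping the domain could break that coupling, leaving a receptor that holds Pwl2 and does nothing. It could also make the pair fire with no effector at all. Conversely, an interaction too brief to survive the washes might still trigger a response. Neither the Myc blot nor the purified-domain result separates these possibilities, so even a clean Pwl2-only band wouldn't establish a switch.

So I wouldn't run it as it stands. She should keep the pull-downs as evidence of association, but classify recognition by a cell-death assay of the same four pairings with Pikm-2 coexpressed, where Pikm-1 with AVR-PikD serves as the positive reference. Each receptor also needs testing with the helper and no effector, since autoactivity would undermine the call. If that background is quiet, a chimera responding only to Pwl2 has switched, and one responding to both has broadened, whatever comes down on the beads.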